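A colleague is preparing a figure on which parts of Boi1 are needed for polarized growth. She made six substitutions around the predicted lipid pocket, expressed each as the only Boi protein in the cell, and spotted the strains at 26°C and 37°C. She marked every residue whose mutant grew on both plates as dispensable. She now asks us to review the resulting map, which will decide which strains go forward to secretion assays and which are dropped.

The map is not ready, because growth at two temperatures does not establish function between them. Boi1 pocket mutants can grow at 26°C, fail at 35°C, and recover at 37°C. Heat raises PI(4,5)P2, which may compensate for weakened binding. She could therefore drop her most informative strains, or assay secretion at a temperature that hides their defect.

1. Keep all six mutants. For now, relabel those that passed as "grows at 26°C and 37°C; intermediate temperatures untested."

2. Spot every mutant beside wild type at 26, 30, 35, and 37°C, verify the incubator temperatures, and score after two days. Including the apparently healthy strains is the most important correction.

3. Repeat any case of failure followed by recovery at a higher temperature, without assuming it is a plating error.

4. Redraw the map to show growth at each temperature. Run each conditional mutant's secretion assay where it grows worst, with a matched wild-type control. Once its profile is known, that one restrictive temperature is enough.

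5. Repeat the series if the assay needs a different construct. A substitution can behave differently in the isolated PH domain, and moving it from a plasmid to the chromosome can change its dosage.

6. To explore a reversal, overexpress the PI(4,5)P2-producing kinase Mss4 at the restrictive temperature, alongside an empty-vector control. Rescue would support lipid compensation without proving it, and not every allele need respond.

7. If she screens for more alleles, replicate the original plates to 26°C, 35°C, and 37°C, and keep colonies that grow cool but fail on either warm plate. If integration yields nothing, try plasmid shuffling.

Reversal is documented for only a few related alleles in one background. Her assignments may turn out to hold, and the full series will show whether they do.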